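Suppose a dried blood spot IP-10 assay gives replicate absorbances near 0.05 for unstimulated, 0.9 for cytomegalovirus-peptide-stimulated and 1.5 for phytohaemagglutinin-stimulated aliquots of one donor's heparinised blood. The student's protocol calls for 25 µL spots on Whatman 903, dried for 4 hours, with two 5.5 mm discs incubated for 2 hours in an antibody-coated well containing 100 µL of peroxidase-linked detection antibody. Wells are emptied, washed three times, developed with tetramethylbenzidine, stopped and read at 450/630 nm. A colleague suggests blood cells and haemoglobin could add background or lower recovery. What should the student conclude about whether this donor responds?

Haem has peroxidase-like activity and can oxidise tetramethylbenzidine, so blood residue could produce colour without IP-10. However, the discs and eluate are removed and the wells washed before substrate is added, while the 630 nm reference largely corrects for scattering by stray paper fibres. More decisively, the unstimulated aliquot contains the same blood, heparin and paper, yet reads only 0.05. Their combined background is therefore far too small to explain a rise of 0.85.

Recovery could be reduced if paper or dried cells retain IP-10, or if the lysate interferes with the antibodies during their shared incubation. Heparin can also bind this chemokine. These effects apply to all three aliquots and would tend to shrink a response. The phytohaemagglutinin reading of 1.5 shows that the cells could produce IP-10 and that plenty survives drying and elution to be detected.

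The student should conclude that this donor responds clearly to the cytomegalovirus peptides, with a low negative control and a working positive control, consistent with cytomegalovirus-specific T-cell memory. The eighteenfold absorbance ratio is not a concentration ratio, and reporting concentrations would require standards in a matching blood spot matrix, but the positive call stands.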